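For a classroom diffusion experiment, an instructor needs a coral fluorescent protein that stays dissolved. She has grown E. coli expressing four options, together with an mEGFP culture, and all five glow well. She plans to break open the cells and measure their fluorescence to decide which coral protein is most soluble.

Supernatant fluorescence equals dissolved protein plus any glowing aggregates that escape pelleting. Sonication can enlarge that second term by dispersing clumps, so an insoluble protein appears soluble. It follows that lysis should leave clumps intact. Extract with the mild detergent reagent B-PER, without sonicating, then spin and resuspend the pellet to the supernatant's volume. Rank by the supernatant's share of their combined, background-subtracted fluorescence. This reasoning rests on bench experience that varies between labs, so check it by lysing split cultures both ways, confirming that mEGFP extracts fully in each.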